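An assay that needs two things to happen stays silent when only the one you care about does.

Tracing the coenzyme NAD+ from labelled nicotinic acid needs both synthesis and carriage of the label. Mice lacking the normal pathway still make extra NAD+, but it comes out unlabelled, probably because an intermediate trades its ring.

Finding antitumour T cells by their proliferation needs both recognition and division. Some recognise and kill their targets while hardly dividing, possibly for want of supporting signals from the tumour. A direct killing test reveals them.

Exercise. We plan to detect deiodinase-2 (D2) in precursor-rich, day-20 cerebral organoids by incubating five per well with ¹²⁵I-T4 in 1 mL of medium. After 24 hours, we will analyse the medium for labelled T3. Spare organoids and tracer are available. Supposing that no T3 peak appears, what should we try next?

Solution. This test also has a double requirement, so silence need not mean inactivity. Conversion is what matters, while release, like label carriage or division, is extra. At this age T3 fails to appear in the medium even with D2 active, possibly because precursors retain it. Adding more tracer leaves that requirement in place.

Assay sonicates next. Unlike a dead tumour cell, this evidence can be erased by another enzyme, deiodinase-3, so add 10 nM unlabelled T3 as a competitor. Begin with 50–100 µg protein from age-matched organoids, 20 mM dithiothreitol, tracer and 1–2 nM T4. Allow 1–3 hours at 37°C, extract the full reaction with methanol, and chromatograph it alongside tissue-free blanks.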